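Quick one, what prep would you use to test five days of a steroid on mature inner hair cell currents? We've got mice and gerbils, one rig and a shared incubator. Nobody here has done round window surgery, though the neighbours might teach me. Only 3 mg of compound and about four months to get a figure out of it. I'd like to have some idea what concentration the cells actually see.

I'd culture apical turns from 18 to 24 day gerbils. Their inner hair cells stay recordable for about eight days, you set the bath concentration, and 3 mg is plenty. In ordinary medium they lose fast BK current by about day five, so lower the calcium to keep transducer channels open and help preserve it.

1. Keep explants on collagen-coated coverslips at 37°C in 100 to 150 µl DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. Buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking for your medium.
2. Spend the first month comparing day five BK with acute tissue, since protection may be partial.
3. Record from six to eight animals per group with day-matched vehicle controls, blinded and at a fixed position. A steroid that blocks transduction or depolarises cells could alter BK indirectly, so test it acutely too. Leave the last month for analysis and repeats.

Serum binds steroids, so ask the mass spectrometry facility now about measuring free drug.

If cultures disappoint, take up the neighbours' offer, applying for approval early. Place about 10 µl of 1% steroid in cold 17 to 20% poloxamer 407 in the gerbil round window niche (0.1 mg per ear), with vehicle-gel controls. Much less reaches the apex, so assay 1 µl of apical perilymph by LC-MS on days one and five. Larger samples draw in CSF. An osmotic pump is steadier but harder surgery.

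Systemic dosing in mice suits a compound that works near 1 mg/kg daily, at about 0.1 mg per course.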